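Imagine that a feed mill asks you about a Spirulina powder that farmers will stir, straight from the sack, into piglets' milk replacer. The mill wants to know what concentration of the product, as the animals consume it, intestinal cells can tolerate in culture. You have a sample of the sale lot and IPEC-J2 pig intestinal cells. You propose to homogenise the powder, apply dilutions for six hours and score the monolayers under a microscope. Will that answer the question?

The words to notice are "as the animals consume it". Everything in that sack reaches the piglet, so everything in it belongs in your starting material.

Why would a specialist stop at that detail? In IPEC-J2 cells treated for up to eight hours, washing dried Spirulina before breaking it open raises the tolerated dose by about one to three orders of magnitude. Someone who wants high doses of the algal contents should therefore compare washed and unwashed powder before settling on a range. For the mill's question, though, nothing in the powder is extraneous. Whatever washing removes, and wherever it came from, the animal swallows it. Your proposal is the right one.

So let us go through it. Suspend the powder as supplied at 10 grams per 100 millilitres of isotonic culture medium. Homogenise with beads at 4°C, and look at a drop under the microscope to see that the algae have broken. Spin at 200 × g for ten minutes, divide the supernatant into aliquots and freeze them at −70°C.

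Next, make tenfold dilutions from 1% down to 0.0001%, always counting the dose as the powder you started with. Put them on one plate with some wells that receive only medium, and leave them for the full six hours. Look for cells that have rounded up or come away from the plastic. Once you have bracketed the point where damage begins, repeat with closer steps.

Your answer is the highest concentration at which the cells still look like the controls. Any later experiments can run at half that value, with the usual attention to cell health. Give the mill the limit, together with the lot number, the extraction recipe and the exposure time.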